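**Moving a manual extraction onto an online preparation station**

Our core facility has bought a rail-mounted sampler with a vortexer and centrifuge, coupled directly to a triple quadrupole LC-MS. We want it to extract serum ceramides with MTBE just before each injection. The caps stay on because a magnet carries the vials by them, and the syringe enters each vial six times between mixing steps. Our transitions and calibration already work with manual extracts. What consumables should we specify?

**Best answer**

Specify magnetic caps holding unbacked PTFE discs, together with a point style 5 needle, which is conical and opens at the side.

A resealing PTFE/silicone septum looks ideal for six entries, but those entries break up its protective film. Each subsequent mix then rinses bare silicone with MTBE. Your ceramide transitions won't display the resulting polysiloxanes, although they can still suppress your signal. Removing the backing typically lowers this background by around two orders of magnitude. Red rubber backing helps much less.

The needle matters because blunt tips can core PTFE, and even conical tips with a bottom opening sometimes clog.

Since the holes stay open, spike labeled ceramides before extraction, cool the tray to about 4°C, and keep the queue short. Check for leaks and measure evaporation by weighing.

The size of the benefit may differ with your supplier and puncture count. Put solvent through the entire program under both closures and acquire full scans, looking for a ladder with 74 Da spacing. Then revalidate recovery, linearity, precision, and carryover.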